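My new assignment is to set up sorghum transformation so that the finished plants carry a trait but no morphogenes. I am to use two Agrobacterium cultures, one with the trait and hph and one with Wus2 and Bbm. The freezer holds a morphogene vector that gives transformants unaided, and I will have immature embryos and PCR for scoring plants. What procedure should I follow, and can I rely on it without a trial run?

The natural move is to use the freezer vector because it already works, but that record says too little about helping a second culture. An Axig1:Wus2 vector can work alone yet give no trait plants as a helper in RTx430, though the evidence is thin. It might make too little WUS for neighbouring cells, but other vector differences or culture conditions could be responsible.

What can I rely on? The helper pGL190, with PLTP driving Wus2 and Bbm, works in RTx430, so I can adopt it and the recipe below as my starting point without a comparison. The screening and counting rules also hold. I can't assume that the freezer vector will help, or that performance carries over to another genotype or trait. Those need a trial.

1. I will split one embryo batch between the two helpers, with the same trait vector and each culture alone as a control.
2. I will suspend thymidine-auxotrophic LBA4404, carrying an accessory virulence plasmid, to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, then mix trait and helper nine to one.
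3. I will infect 1.5–2 mm embryos for five minutes, co-cultivate for seven days in the dark at 24°C, and rest them for seven more.
4. I will mature them on 20 mg/L hygromycin and root without selection.
5. I will run PCR for trait, marker and Bbm, dropping escapes and carriers. Carriers should be about a third to a half of trait-positive plants.
6. I will sort plants from each embryo by adaptor-ligation PCR, with a wild-type control, and count independent events.

Roughly 10–12 clean events per 100 embryos applies to pGL190 with a reporter in RTx430, so my own batches must set my rate. Two failures would send me to delivery, selection, embryos and the trait. If the freezer vector equals pGL190, I keep it, and if only pGL190 works, I change before scaling up.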